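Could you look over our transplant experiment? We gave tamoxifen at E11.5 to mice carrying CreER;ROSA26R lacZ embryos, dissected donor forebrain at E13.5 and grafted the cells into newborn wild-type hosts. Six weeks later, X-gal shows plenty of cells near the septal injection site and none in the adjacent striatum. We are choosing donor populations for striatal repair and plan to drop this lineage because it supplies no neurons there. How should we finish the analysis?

The natural first move is to count blue cells by region and reject the lineage on its striatal zero. But a grafted neuron is visible only if its reporter was recombined and remains expressed. Since your decision depends on absence, test both requirements.

1. Start with recombination, which deserves most of your effort. ROSA26R can label the great majority of striatal projection neurons with a suitable driver. Confirm that Cre is active in donor progenitors before they make the neurons you want, and remove any neomycin cassette from the driver. Compare pulses on successive days, allowing for each to mark cells roughly 12 to 48 hours later. Stain some donor tissue before grafting.

2. Prepare separate donors carrying the driver and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Keep ROSA26R donors too, because Tau misses progenitors. ROSA26R appears to overlook some neurons in Fgf8-CreER and Fgf17-CreER lineages, even before birth, and nobody knows why. The evidence is qualitative and labs' results are mixed, so you need to find out whether it applies to your grafts.

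3. Match tamoxifen treatment, cell dose, injection site and section levels, and examine several hosts per group at six weeks. Striatal neurons found consistently with Tau alone point to a ROSA26R false negative. Do not apply a correction factor to your existing counts.

4. Co-stain for subtypes, using DARPP-32 for projection neurons and ChAT for cholinergic cells. Divide double-positive cells by reporter-positive cells to get the labeled graft's composition. Dividing by marker-positive cells gives its share of that subtype, including host cells in the denominator.

5. Investigate surprising label using donors given no tamoxifen and in situ hybridization for Cre.

If both groups remain blank despite good recombination, it is reasonable to favor another population. Record that no striatal contribution was detected with this driver, timing, pair of reporters and grafting procedure.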